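Bright specks of a protein called LC3 dot a stained cell that is recycling its contents. Drugs that stimulate recycling are expected to add specks. Yet recycling also destroys LC3, and in already busy cells an effective drug can clear the specks away and fail its quality test.

Chromosome researchers face the reverse trap. They take the packaging protein H3.3 as a sign that DNA's packaging is replaced often. At certain boundaries in fly chromosomes, however, it is plentiful where replacement is slower than nearby, possibly because it stays put once installed.

Both measurements resemble judging a tap by the depth of the bathwater, without looking at the drain.

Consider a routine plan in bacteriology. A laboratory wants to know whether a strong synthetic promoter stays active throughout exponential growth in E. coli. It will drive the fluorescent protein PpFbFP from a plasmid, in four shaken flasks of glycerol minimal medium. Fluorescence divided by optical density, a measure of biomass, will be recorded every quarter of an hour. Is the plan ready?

The promoter is the tap, glowing protein is the water, and breakdown and dilution by growth make up the drain. As with LC3, the likely error is an underestimate, and a dependable promoter could be discarded for apparently shutting down.

The reporter should be changed first. Under these conditions PpFbFP and its relative EcFbFP give falling fluorescence per biomass even when the promoter is steady, and glycerol makes the fall worse than glucose does. Degradation explains part of it. New protein may also lack the flavin it needs to glow, although that is unproven. Use the flavin reporter iLOV, which stays nearly level, and build a YFP or GFP version with the same promoter, plasmid and strain. Grow both with oxygen in the intended medium, subtract the background of nonexpressing cells, and believe a trend only when the two agree.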